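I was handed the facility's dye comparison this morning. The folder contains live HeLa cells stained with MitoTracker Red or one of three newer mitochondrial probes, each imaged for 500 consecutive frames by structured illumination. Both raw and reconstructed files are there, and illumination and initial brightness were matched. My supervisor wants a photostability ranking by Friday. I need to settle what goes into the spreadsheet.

I need the signal that remains in mitochondria. Illuminated mitochondria can lose dye to the endoplasmic reticulum, so whole-cell brightness could hold up, even increase, and give me a false winner.

I'll rethreshold mitochondria frame by frame and measure the averaged raw images. My main column will be mask mean minus background, normalized to frame one, with whole-cell retention next to it. I'll rank on frames until 80% remains and on the endpoint. Off-target brightness and tubule widening get their own columns. Since my masks are unproven, I'll inspect them for reticulum and see whether nudging thresholds reshuffles the dyes.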